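A vaccine analyst would naturally assume that one clean standard serves every formulation. Yet in a competitive antibody assay, the preservative thimerosal reaches the plate and depresses the signal, possibly by harming its proteins. Each formulation then needs a reference containing the same preservative.

A veterinary laboratory might likewise expect undiluted DNA to give the most sensitive PCR. Extracts of sheep nasal swabs, however, can be so inhibitory that diluting them reveals more infected animals. Both assumptions overlook what else the sample contains.

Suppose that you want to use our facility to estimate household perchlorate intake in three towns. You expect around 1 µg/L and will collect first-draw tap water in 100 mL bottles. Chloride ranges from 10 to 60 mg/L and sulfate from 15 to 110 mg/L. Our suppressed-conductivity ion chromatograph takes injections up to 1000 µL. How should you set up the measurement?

Your backgrounds vary between groups, and a background that suppresses detection can create differences or erase them. Major anions take the place of the preservative and swab material here, by spreading a large peak's tail under perchlorate. Intake could be underestimated, probably most in the saltiest town. Matching the reference carries over well as a remedy, but dilution would sacrifice a signal that is already faint.

With large direct injections and reagent-water standards, perchlorate at this level can read 30–50% low. Bigger injections and lower concentrations increase the deficit, and a reproducible value just below a guideline may really be above it.

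Not all laboratories find this, so we ask you to check. For each town, spike comparable perchlorate-free water at 1 and 5 µg/L. Run 500, 700 and 1000 µL, dividing each response by that of an equal reagent-water standard. Select an adequately sensitive volume with 85–115% recovery. If none qualifies, prepare standards in water matched to each town, or book mass spectrometry.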